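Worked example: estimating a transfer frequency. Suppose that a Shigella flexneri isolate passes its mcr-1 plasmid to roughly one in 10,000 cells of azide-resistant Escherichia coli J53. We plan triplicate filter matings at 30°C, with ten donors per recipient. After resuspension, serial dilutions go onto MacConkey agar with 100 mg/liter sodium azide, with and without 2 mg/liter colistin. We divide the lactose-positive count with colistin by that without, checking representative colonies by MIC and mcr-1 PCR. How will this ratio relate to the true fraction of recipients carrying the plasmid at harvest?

A recipient on the filter is surrounded by donors and may acquire the plasmid at any time before harvest. It is then resuspended, diluted and placed on colistin. The ratio is accurate if carriers survive this change and nothing else is counted with them.

A donor arriving on the same agar is arrested by azide unless it carries a resistance mutation. A plate bearing 100 transconjugants receives about a million recipients and, if the input ratio holds, ten million donors. At a rough mutant frequency of one in ten million or less, about one donor colony might appear, whereas tens would be needed to matter. Such a colony would pass the mcr-1 PCR, but S. flexneri does not ferment lactose, so it would be pale and excluded from the count.

A recipient that acquired the plasmid just before harvest faces a different difficulty, since it must make MCR-1 and modify its lipid A before it is protected. Some of these cells will die. A twofold undercount would require half of all carriers to be this new, which is plausible in a very brief mating but unlikely after several hours. Established carriers typically have MICs of about 4 to 8 mg/liter and should mostly grow.

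A plasmid-free recipient could also mate after plating. However, ten million donors spread over a plate lie roughly 20 to 30 μm apart, azide prevents their growth, and colistin quickly attacks the recipient. Few such encounters should produce colonies, provided the suspension is well dispersed and plated promptly.

The ratio should therefore approximate the true fraction, about 1 in 10,000, with perhaps a modest undercount. The denominator correctly includes recipients with and without the plasmid. Because transconjugants can divide on the filter, the result measures carriage at harvest and does not count independent transfer events.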